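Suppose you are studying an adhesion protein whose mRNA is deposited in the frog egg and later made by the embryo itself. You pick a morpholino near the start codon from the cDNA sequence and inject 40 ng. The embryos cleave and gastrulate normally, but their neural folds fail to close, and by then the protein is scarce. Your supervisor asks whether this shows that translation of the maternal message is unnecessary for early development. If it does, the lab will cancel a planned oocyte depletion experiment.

That inference requires the oligo to have silenced the maternal message. But an intended translation blocker may act on splicing, and maternal mRNA that is already spliced would escape that effect. You could see exactly these embryos with the maternal message still working. Neither your blot nor an intronless reporter would exclude this.

So begin by placing the target on the genomic sequence, using genomic PCR if you must. Does it cross an exon–exon junction? Count the consecutive matching bases on each side, because roughly 12 can cause the intron to be retained. Evidence for this is slim, and we don't know its frequency or the shortest active match, so test your own oligo. Does the target sit wholly in an internal exon? That exon can be skipped, even if you are covering the start codon or the 5′ UTR.

Second, and most important, run RT-PCR on neurulae given the same 40 ng. Put primers in the exons flanking the junction or, for an internal exon, in its two neighbours. Skipping shortens the product. Retention gives the spliced length plus the intron length, and a long intron calls for an additional intronic primer. With partial inhibition, expect the normal band as well.

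Third, remember that genomic DNA and ordinary pre-mRNA mimic retention. Your upper band must persist after DNase, disappear without reverse transcriptase, and be stronger than in control-injected siblings. Sequence the abnormal products and look for premature stop codons.

Fourth, quantify the correctly spliced product against a reference transcript. Nonsense-mediated decay can leave only a faint upper band despite a large knockdown.

Finally, confirm the phenotype with a non-overlapping morpholino and examine splicing in close paralogues.

Now you can answer your supervisor. If splicing is disrupted, the late defect may reflect loss of zygotic transcripts alone, so keep the depletion experiment. If splicing is normal, show that early synthesis of the protein really fell before you cancel it.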